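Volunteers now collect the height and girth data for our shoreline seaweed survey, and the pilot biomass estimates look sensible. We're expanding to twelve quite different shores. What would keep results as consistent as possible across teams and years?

Standardise the girth measurement first. In the usual height times girth squared equation, a 10% girth error becomes about 20% in biomass. Give every team the same non-stretch tape with a small spring balance, and specify one light tension that matches your pilot. A waterproof photo card should show how to gather the fronds, place the tape, measure from holdfast to longest tip, and decide what counts as one plant, including a minimum size.

The widest point gives the best estimates where shoots separate freely. If you survey Ascophyllum and mussels may settle in it on some shores, measure its girth 2 to 3 cm above the holdfast on all of them. Mussels inflate the widest girth by amounts that vary between years, and separating shoots bound by their threads breaks the plants. Basal girth fits weight less closely and needs its own equation, so decide before expanding.

Next, check that your equation works on all twelve shores, because plant shape varies with exposure and species. With permission, measure, cut and weigh about 20 to 30 plants of each main species per shore, outside the plots and across the full size range, cleaning and draining them the same way. Use a shared equation wherever the relationships agree. If that is too much, calibrate for sheltered, intermediate and exposed groups. Recheck every few years, or after major storm damage.

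Use permanently marked quadrats of one size, placed randomly within the same seaweed zone, and include only plants attached inside the frame. Survey each shore in the same fortnight every year, at a similar stage of a spring tide, since both reproductive growth and drying alter girth.

Start each season with a session where everyone independently measures the same ten plants. Agreement with an experienced lead to within about 5% on height and 5 to 10% on girth is a reasonable target. Have that lead remeasure about a tenth of the survey plants, and swap some teams between shores. Otherwise, a team that pulls tightly will look like a shore with less seaweed. Pair newcomers with returning volunteers.

Use one form with fixed units, recording observer, time, mussel fouling and empty quadrats, and have teams check odd values before leaving the shore. Keep the raw measurements and calculate biomass centrally, so that any improved equation can be applied to every year.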